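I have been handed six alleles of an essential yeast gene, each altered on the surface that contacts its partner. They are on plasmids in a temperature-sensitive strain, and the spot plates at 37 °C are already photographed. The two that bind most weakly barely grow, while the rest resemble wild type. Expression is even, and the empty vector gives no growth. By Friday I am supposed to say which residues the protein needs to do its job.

Ordinarily I would read these plates as though the host were a null. But heat may leave the host's protein intact and sitting on the partner. Wild type would displace it, while a weak binder would lose and look worse than it is. Neither control excludes that, so I cannot yet claim an intrinsic defect, even at 37 °C.

Does this protein assemble with itself? If so, mixed assemblies could be propping up my healthy-looking alleles. I had better retest all six.

I will put the same plasmids into a strain whose chromosomal copy is doxycycline-repressible, and confirm depletion with a blot that distinguishes the two products. Then I will compare hosts at matched temperatures, including 37 °C. If only the weak binders recover, I will suspect competition and re-express the temperature-sensitive protein to test it. Defects that remain belong to the mutants.

Experience varies between labs, so I need this comparison for our own protein. Friday's report will say that two alleles complement poorly in this background, possibly through competition.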